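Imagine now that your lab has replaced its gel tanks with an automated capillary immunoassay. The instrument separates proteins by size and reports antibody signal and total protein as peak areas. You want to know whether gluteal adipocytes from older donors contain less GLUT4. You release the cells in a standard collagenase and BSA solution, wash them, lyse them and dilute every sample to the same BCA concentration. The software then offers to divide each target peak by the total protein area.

Before you accept, ask whose protein is in that denominator. Some of it came from a cow. An adipocyte is mostly lipid, so even a trace of isolation medium can rival its own protein, and several washes will not dependably get rid of the BSA.

The capillary counts that albumin just as a membrane stain would. If it supplies a third of your measured protein, you have loaded only two thirds of the cellular material you intended, and GLUT4 looks correspondingly scarce. Your antibody may also cling to albumin and draw a neighboring peak that the software calls GLUT4. Choosing another reference would leave that peak in place.

So act at the first tube. For cells you will lyse immediately, digest in 0.05% collagenase I with no BSA, and keep all three washes free of it too. We have little evidence about the cost in cells, though none is apparent so far. Test it by halving a biopsy and giving only one half albumin. Compare yields, overlay the traces and locate the residue with an anti-BSA antibody.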